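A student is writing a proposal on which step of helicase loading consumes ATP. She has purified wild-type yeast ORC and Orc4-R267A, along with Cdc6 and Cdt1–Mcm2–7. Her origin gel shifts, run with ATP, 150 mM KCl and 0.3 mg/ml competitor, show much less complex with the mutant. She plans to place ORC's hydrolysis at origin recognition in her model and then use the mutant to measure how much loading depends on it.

**1. Do her gels justify placing hydrolysis at origin recognition?**

They do not. This arginine-finger mutant looks normal in mild footprinting assays, but in stringent gel shifts it lacks the roughly sevenfold boost that ATP gives wild type. She should suppress hydrolysis by giving wild-type ORC ATPγS, which supports about as much binding as ATP. If that succeeds where the mutant fails, she cannot blame lost hydrolysis, and her model should require only ATP binding at this step.

**2. How should she check this with her own materials?**

She should test both proteins in her buffer with ATP, ATPγS and no nucleotide, treating the nucleotide-free mixtures with apyrase before adding ORC. An Orc1 Walker A mutant provides a reference for defective ATP binding, and a probe with a disrupted ORC site tests specificity. Long incubations need a turnover check because ATPγS is slowly hydrolysed.

Using the single-ORC band, she calculates shifted/(shifted + free) and normalises to wild type with ATP on that gel. She then divides each protein's binding with ATP by its binding without. Below saturation, a ratio near one means stimulation is lost. This check matters because the yeast evidence rests on one origin.

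**3. What can the loading experiment tell her?**

It can reveal a defect, but poor loading may simply reflect poor origin binding. She should titrate both ORC and salt, including 250–350 mM potassium glutamate. The mutant may load anywhere from over half as well as wild type to barely at all, doing worst at high salt. At low ORC it should outperform the Walker A mutant, so they are not interchangeable. Good loading would not prove normal binding, since crowded DNA on beads may offset weak affinity. Nor can ATPγS isolate ORC's role here, because it also inhibits hydrolysis by Cdc6 and Mcm2–7.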